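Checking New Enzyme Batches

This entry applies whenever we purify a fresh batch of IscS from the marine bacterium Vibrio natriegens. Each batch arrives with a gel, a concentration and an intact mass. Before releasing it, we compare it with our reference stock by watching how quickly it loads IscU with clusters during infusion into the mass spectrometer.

1. Exchange both proteins anaerobically into 200 mM ammonium formate, pH 8.0. The usual ammonium acetate inhibits assembly, so good enzyme could appear poor.
2. Follow matched assembly reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, because formate also inhibits partly.
3. Divide the initial formate slope by the Tris slope, since this organism's retained activity cannot be assumed.
4. Compare batches by infusion in formate only after the mass and optical time courses agree, because clean spectra alone do not establish activity.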